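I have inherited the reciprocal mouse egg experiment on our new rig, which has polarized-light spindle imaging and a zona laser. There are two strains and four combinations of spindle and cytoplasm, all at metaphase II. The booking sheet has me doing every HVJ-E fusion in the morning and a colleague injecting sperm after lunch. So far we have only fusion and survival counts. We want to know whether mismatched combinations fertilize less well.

What bothers me is the wait before injection. The optics and laser make spindles easier to reach, but I am still aspirating and fusing, and either can activate an egg, even with HVJ-E. Some could be in anaphase before lunch. If one strain's cytoplasm activates more readily, I could mistake a scheduling artifact for a biological difference in fertilization.

So the sperm needs to go into the intact recipient, with the exchange following immediately. Simply swapping our morning and afternoon slots will not do, since I have no evidence that a delay after injection is harmless. We need to sit together and finish a few eggs at a time, rotating through the combinations.

1. My colleague injects each recipient well away from the imaged spindle.
2. I take it directly into cytochalasin B at 2.5 µM (1.2 µg/mL) for 5–10 minutes.
3. I open the zona and draw out the resident spindle through a 15 µm bore.
4. I pick up the donor spindle through a 12 µm bore and move to a 5:3:2 blend of 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium. To limit mitochondrial carryover, I ease out and swing off the cytoplasm on either side, preserving the membrane.
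5. I immediately touch half the karyoplast to HVJ-E for 40–60 seconds, tuck it under the zona, and maintain contact for 3–5 minutes.
6. Once it fuses, I wash repeatedly so the drug cannot hold back the polar body, and then culture.

My endpoint is the share of reconstructed eggs with two pronuclei and a second polar body, set against injection-only eggs of each recipient strain.

Not every lab finds that the order helps, so I will pilot both on this rig, matching session and egg age. I will also fix some transfer-first eggs when their injection is due and stain tubulin and DNA for anaphase.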